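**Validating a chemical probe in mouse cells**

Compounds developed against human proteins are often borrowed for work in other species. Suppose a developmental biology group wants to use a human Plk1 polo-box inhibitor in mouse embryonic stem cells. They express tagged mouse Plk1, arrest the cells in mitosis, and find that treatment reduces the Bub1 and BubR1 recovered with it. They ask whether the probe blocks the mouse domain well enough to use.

Those two partners cannot settle the question. Both require phosphorylation by Cdk1, which Plk1 helps activate. Probably for this reason, an inhibitor can strip away a third or more of their signal, sometimes over half, without competing with them. Adding nocodazole and okadaic acid is no assurance against it.

Use Plk1-primed PBIP1/CENP-U, with an antibody that recognizes the phosphorylated mouse protein and a gel that separates it. Subtract background from the slow band, normalize to precipitated bait, and divide the treated value by the vehicle value. One minus this fraction is the apparent inhibition.

Next, locate a compound-contacting residue by alignment with human Plk1 and mutate it. Establish in vitro that phosphopeptide binding survives and is now insensitive to the probe. Direct blockade should remove PBIP1 only from normal bait, whereas anything lost from fully resistant bait reflects indirect or off-target action.

Measure both PBIP1 forms in the inputs too, particularly with normal bait, and treat more briefly if the upper form weakens.

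Results are sparse and inconsistent across laboratories even for human cells, so check for Bub1 loss from resistant mouse bait.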